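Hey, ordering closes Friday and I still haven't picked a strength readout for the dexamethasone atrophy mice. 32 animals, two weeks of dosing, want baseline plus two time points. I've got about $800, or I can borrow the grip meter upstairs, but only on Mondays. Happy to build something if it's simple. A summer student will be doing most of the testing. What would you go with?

I'd borrow the grip meter. Mondays fit days 0, 7 and 14 exactly, and grip force is less confounded than hang time by dexamethasone weight loss.

1. Book four Mondays, using the first to habituate the mice and train the student on spare animals. Pulling technique is a major source of noise.
2. Take the baseline before the first dose, and balance groups by grip, weight and sex.
3. Record five forelimb and five four-limb pulls per mouse, pulling slowly and horizontally. Rotate through cagemates to give a minute's rest, and average each set. Allow most of a day.
4. Keep the same blinded tester and time of day, always before dosing.
5. Report absolute force with body weight alongside, since dividing by weight can hide the deficit. Adjust for baseline in the analysis.
6. Weigh the gastrocnemius and tibialis anterior at the end, because steroids hit fast muscle hardest and atrophy can show before grip changes.

If Mondays might fall through, build Deacon's weights test, in which mice hold a wire scourer ball attached to progressively more chain links, roughly 20 to 100 g, for three seconds. It's coarser, but easy to learn. Order the parts by Friday for about $30, and take a baseline with it too so that you can switch midstudy.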